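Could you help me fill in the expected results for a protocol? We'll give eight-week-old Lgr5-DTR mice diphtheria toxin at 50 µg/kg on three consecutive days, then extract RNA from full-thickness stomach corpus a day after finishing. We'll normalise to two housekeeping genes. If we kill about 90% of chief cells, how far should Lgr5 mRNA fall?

Converting cells killed into transcripts lost assumes that the gene stays confined to the same cells throughout. But expression depends on a cell's circumstances as well as its lineage, and an abnormal tissue can have unfamiliar contributors. In retinal organoids without RB1, cone precursors express markers of other neurons, making those neurons appear to expand as their proportion falls.

Your extra contributors would be the remaining gland and isthmus cells. Anything they add will shrink the apparent killing, perhaps until you decide there was none.

In this particular system, you may see no fall at all. Lgr5 can sit near control levels at your time point with chief cells almost eliminated. It is a Wnt target, and the rise in stromal R-spondin 3 after chief cell loss probably induces it in survivors. This isn't consistent across labs, so list it as a possibility to verify.

Write your success criterion around immunofluorescence for gastric intrinsic factor (GIF), since Lgr5 in situ hybridization has the same weakness as qPCR. Count positive cells in vertically cut glands from matched regions, compare with vehicle controls, and confirm on histology that the basal chief cells have gone.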